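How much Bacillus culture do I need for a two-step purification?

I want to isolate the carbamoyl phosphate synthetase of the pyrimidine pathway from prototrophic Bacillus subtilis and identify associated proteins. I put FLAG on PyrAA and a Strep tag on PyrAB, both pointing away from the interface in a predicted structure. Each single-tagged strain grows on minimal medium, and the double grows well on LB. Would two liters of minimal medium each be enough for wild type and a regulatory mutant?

Your double has only grown on LB, which supplies pyrimidines, so you cannot estimate its yield yet. Two liters might give plenty or almost nothing.

Tags that avoid a known interface can still fail together. Yeast Arg5,6 is cleaved, which should keep its C-terminal tag off the kinase that Arg2 binds. Even so, adding an otherwise harmless C-terminal Arg2 tag can create an arginine requirement, and a gene deletion can switch which pair is affected. That is plate evidence from one yeast background, and plenty of doubly tagged complexes work, so test yours.

Take untagged, both single-tagged and double-tagged cells, in wild type and mutant alike, including independent double isolates. Wash them and spot a tenfold series from OD 0.5 onto LB, minimal, and minimal plus uracil. If the double alone needs uracil, the combination is compromising pyrimidine synthesis.

Then try a small minimal flask. Doublings equal log2(final OD / starting OD), and the first one or two may come from reserves, so passage it again before scaling up.

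If it fails, purify from the singles, or change a tag and recheck. Uracil would restore yield without restoring the pathway.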